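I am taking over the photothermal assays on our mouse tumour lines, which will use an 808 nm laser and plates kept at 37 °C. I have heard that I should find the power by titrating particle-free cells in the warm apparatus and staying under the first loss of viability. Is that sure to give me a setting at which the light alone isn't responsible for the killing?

Yes, for the lines, apparatus and exposure I test, because that is exactly what the titration measures. A room-temperature test cannot promise this. Some mouse tumour cultures pass it, with medium warming roughly 2 °C, and still suffer at 37 °C. Nobody has pinned down why, but the procedure doesn't depend on knowing. I'll give each line a range of powers, warm and particle-free, and compare 24-hour viability with matched dark wells. Then I'll test the particles below the earliest decline, always with a laser-only control.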